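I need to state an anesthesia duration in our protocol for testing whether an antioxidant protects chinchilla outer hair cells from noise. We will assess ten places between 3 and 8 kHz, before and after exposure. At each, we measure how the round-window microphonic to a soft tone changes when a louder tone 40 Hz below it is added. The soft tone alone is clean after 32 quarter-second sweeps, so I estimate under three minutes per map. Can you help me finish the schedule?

Your estimate uses the whole microphonic, but your endpoint is a much smaller difference. The louder tone, or suppressor, acts at the soft probe's traveling-wave peak, where neighboring currents largely cancel. Near 4 kHz, expect a difference about 18 dB down. A suppressor at 2.1 times the probe frequency acts where probe-driven currents add nearly in phase, giving about 8 dB down. Build the schedule around that spacing.

1. Put the suppressors at your ten target frequencies, since they determine the places tested. Divide each by 2.1 to get probes from about 1.4 to 3.8 kHz.

2. Use separate speakers, with probes at 30 and suppressors at 55 dB SPL. Modeling suggests that intense suppressors can conceal gain loss, which you might mistake for protection.

3. Calculate residual = CM(probe) − CM(probe + suppressor), using complex microphonic amplitudes at the probe frequency.

4. For a residual D dB down, multiply the sweeps per condition by 2 × 10^(D/10) to retain your signal-to-noise ratio, assuming independent noise. Your design needs about 125 × 32 = 4,000 sweeps. Over two conditions and ten places, that is about five and a half hours per map. The wider spacing needs about 13 × 32 = 416 sweeps, or 35 minutes.

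5. Repeat the baseline and take half the difference as noise. Require residuals at least 6 dB above noise and repeats within about 5 dB.

6. Check probes below 2 kHz for steep phase slopes, which suggest neural contamination.

7. Plot changes against suppressor frequency. Confirm that they align with compound action potential threshold shifts and with a second ratio.

Two baselines and one final map take about 105 minutes, to which you must add surgery, exposure and the cross-checks. The decibel figures have a thin evidence base, so pilot several neighboring frequencies before committing to a duration.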